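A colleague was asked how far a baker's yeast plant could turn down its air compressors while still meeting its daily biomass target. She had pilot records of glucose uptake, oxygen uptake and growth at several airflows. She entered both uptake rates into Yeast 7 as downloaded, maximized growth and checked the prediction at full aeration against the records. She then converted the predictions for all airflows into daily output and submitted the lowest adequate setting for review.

Validating at full aeration and trusting the rest is common practice, but it checks Yeast 7 where a known fault stays hidden. As glucose uptake rises relative to oxygen uptake, the optimizer gains extra growth from a loop involving r_1117, a mitochondrial aspartate transporter with no known basis in the literature as modeled. Supplying both measured uptakes does not prevent this. The calculation therefore probably overstates output at low airflow, and the plant could miss its target.

Before recommending a setting, she should set both bounds of r_1117 to zero and recompute every airflow under the same uptake constraints. She should then subtract the pilot growth rates from the old and new predictions and view the differences against the glucose-to-oxygen ratio.

A surplus lingering only at low airflow calls for another loop search before any change to ATP maintenance. She should keep the worst case at maximal growth, minimize its total absolute flux and inspect cycles that dwarf substrate uptake, removing unsupported reactions individually and rerunning all cases. The compressor setting can be chosen once predictions track the records near that airflow.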